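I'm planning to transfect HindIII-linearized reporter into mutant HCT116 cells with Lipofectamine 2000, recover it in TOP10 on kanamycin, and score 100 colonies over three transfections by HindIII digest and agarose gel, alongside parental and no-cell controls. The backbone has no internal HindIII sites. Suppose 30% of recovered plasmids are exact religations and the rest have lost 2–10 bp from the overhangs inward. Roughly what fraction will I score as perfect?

My first question is what the gel has to distinguish. It certainly can't resolve a 2–10 bp difference in a plasmid several kilobases long, so I might worry that small deletions will pass as perfect joins. But the enzyme does the discriminating here. Exact religation restores AAGCTT, and the plasmid is linearized. A deletion running inward from the overhangs destroys that site, and with no other HindIII site the plasmid stays circular, mostly supercoiled. Those forms are easy to separate beside an undigested sample.

An imprecise join would fool me only if the flanking bases happened to rebuild AAGCTT. To raise 30% to 40%, about one deletion in seven would have to do so. That is very unlikely with ordinary flanks, and I can check it from the reporter sequence.

Next I ask what else differs between the two classes on their way to becoming colonies. They have the same origin and kanamycin marker and are almost identical in size, so they should transform and grow equally well. That bias really should cancel.

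Uncut input, or linear DNA closed by the bacteria, would not necessarily cancel against the parental line. It could supply intact sites and would make up a larger share of colonies from a mutant that joins poorly. However, linear DNA transforms TOP10 very inefficiently, and the no-cell control will reveal substantial background if I compare colony yields. The stated 30% also already refers to recovered plasmids, so this would affect where I think they came from, without changing how they score.

I therefore expect to score about 30% as perfect, or roughly 30 of the 100 colonies, with sampling alone giving a range of about 21 to 39. The remainder should resist HindIII.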